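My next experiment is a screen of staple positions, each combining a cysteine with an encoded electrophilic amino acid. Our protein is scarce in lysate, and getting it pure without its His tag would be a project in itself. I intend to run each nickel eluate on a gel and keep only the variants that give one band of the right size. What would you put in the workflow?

Keep the tag initially, but give variants with higher bands a second chance. Tagged, nickel-purified myoglobin can oligomerize even with a good staple site. The evidence is slim, so check whether your protein does likewise. Run each eluate beside the unstapled parent, both reduced and unreduced. Bands that reduction removes are disulfides, so adjust the redox conditions. For bands that stay, try ion exchange on the tagged protein, then remove the tag if necessary. Accept monomeric, fully stapled preparations as they are, and discard no site for oligomers until you have tried another purification.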